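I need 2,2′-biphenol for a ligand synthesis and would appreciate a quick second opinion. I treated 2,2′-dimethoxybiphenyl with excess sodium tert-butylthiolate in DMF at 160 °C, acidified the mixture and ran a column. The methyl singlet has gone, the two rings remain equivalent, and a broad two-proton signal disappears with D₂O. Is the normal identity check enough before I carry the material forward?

Yes, it is. Hot thiolate can cause a surprise with biaryls bearing methylthio groups at 2 and 2′, which may lose one sulfur and close to a dibenzothiophene. Those products need a sulfur count before assignment. Your substrate carries methoxy groups, so it has no aryl–sulfur bonds, and this is a standard ether demethylation. The two exchangeable protons support the biphenol. Compare the proton spectrum and melting point with reference data, dry the solid thoroughly, and continue to your ligand.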